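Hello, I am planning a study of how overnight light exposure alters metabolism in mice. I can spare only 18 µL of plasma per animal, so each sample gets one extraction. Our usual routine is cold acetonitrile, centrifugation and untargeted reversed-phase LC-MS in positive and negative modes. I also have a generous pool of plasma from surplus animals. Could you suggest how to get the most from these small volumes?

Your peaks will come from whatever stays dissolved when the plasma proteins collapse. Hydrophobic metabolites riding on those proteins may be dragged into the pellet, which is the suspected reason that solvent alone can give smaller, noisier peaks.

I would therefore acidify the plasma first. Pipette 2 µL of 10% aqueous formic acid into each 18 µL, making 1% by volume. Vortex for 30 seconds, ice briefly on a fixed schedule, and vortex in 80 µL of cold acetonitrile. Chill for half an hour, spin for 15 minutes at 16,000 × g and 4 °C, and keep the liquid. Include matching blanks and pooled controls.

Get this right at the outset, because a lower dose underperforms and acidifying the supernatant afterwards will not bring signal back. Both modes should gain intensity, while reproducibility should improve mostly in positive mode.

Independent confirmation is lacking, so use your surplus pool for five or more extractions with acid and as many without. Proceed if peaks are stronger and less variable and the compounds you care about are retained.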